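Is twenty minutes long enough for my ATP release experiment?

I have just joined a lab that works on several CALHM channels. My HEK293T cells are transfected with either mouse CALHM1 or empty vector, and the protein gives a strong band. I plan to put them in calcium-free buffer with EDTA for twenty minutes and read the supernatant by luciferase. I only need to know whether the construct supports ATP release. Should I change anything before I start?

Your plan is suitable. The family member for which it misleads is CALHM6, which releases no detectable ATP on brief chelation even when strongly expressed, probably because it is mostly intracellular until recruited. For that protein, you would stimulate macrophages with poly(I:C) and LPS for about three hours in ordinary medium, keeping 1 mM ARL 67156 present to protect the accumulating ATP.

Your construct is CALHM1, however. It reaches the surface of transfected cells and opens when extracellular calcium falls, so a short chelation tests exactly what you want to know.

Seed both transfections at equal density and rinse them gently. Give half the wells your EDTA buffer and the others buffer with normal calcium and magnesium. Collect the supernatants at twenty minutes. Prepare standards in each buffer, and make sure the detection reaction has magnesium in excess of the EDTA, since luciferase needs it. Subtract the rise in the empty-vector wells from the rise in the CALHM1 wells, and measure LDH to check that damaged cells do not explain the difference.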